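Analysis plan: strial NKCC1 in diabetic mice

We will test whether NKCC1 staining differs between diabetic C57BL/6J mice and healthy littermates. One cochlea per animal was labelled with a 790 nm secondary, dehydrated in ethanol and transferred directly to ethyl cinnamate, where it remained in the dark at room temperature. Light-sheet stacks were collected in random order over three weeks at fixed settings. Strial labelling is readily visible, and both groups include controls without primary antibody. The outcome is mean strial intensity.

The standard analysis pools imaging dates and subtracts background, and its weakness is the assumption that waiting leaves the tissue unchanged. That assumption fails for cochleae held in dibenzyl ether beyond one to two weeks. Their stria acquires a fluorescence of its own, most consistently at 790 nm, which random ordering cannot remove. Such material has to be cleared in batches and imaged within a week.

These specimens were cleared and kept in ethyl cinnamate alone, where staining and background remain stable for several weeks. We will therefore pool all dates and use the standard analysis.

An analyst blinded to group will segment the stria in the basal, middle and apical turns. For each turn, corrected intensity will equal the stained mean minus the corresponding mean in that group's controls. The three values will be averaged for each animal. Groups will be compared with Welch's t-test, and we will report the difference with its 95% confidence interval. No specimen will be excluded or adjusted because it was imaged late.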